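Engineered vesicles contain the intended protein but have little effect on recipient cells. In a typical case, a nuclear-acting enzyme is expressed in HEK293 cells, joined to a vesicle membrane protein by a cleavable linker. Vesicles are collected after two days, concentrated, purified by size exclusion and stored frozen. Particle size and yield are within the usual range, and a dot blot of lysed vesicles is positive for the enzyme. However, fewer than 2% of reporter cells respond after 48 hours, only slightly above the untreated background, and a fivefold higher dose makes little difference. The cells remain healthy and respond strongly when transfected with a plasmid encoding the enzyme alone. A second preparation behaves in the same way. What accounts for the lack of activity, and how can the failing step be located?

The likeliest cause is endosomal trapping, since vesicles without a fusogen rarely release much cargo. Next come an uncleaved linker, which keeps the enzyme out of the nucleus, then poor uptake or freezing damage.

Start with a western blot, because a dot blot cannot distinguish free from tethered enzyme. Mostly full-length fusion means the linker or production conditions need fixing. With an NS3 (TimeSTAMP) linker, produce the vesicles without asunaprevir, since cleavage may not resume after washout. Include proteinase K with and without detergent to confirm that the enzyme is inside.

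If free enzyme is protected, compare vesicles made with and without VSV-G, using about 10% of transfected DNA. Rescue indicates an entry or escape barrier. Adding about 50 µM chloroquine to recipients while monitoring viability is quicker, although a negative result is inconclusive.

If neither helps, check uptake of labelled vesicles and assay enzyme activity in fresh and frozen vesicle lysates.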